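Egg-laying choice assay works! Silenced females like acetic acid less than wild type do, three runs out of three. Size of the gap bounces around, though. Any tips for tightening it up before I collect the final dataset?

Three out of three is encouraging, and some bounce is normal for egg laying. Your biggest gain will probably come from getting consistently high egg counts, since an index based on a few eggs swings widely.

1. Standardize the females. Rear at controlled density, use a narrow age range around 4 to 6 days, and keep them with males and wet yeast for the same period beforehand.
2. Pour substrates fresh. Acetic acid evaporates, so add it once the agarose has cooled to about 50 to 55 °C, and fix the interval between pouring and testing. Match firmness and sugar on both sides.
3. Hold conditions steady. Use the same start time and duration, in darkness at 25 °C and about 60% humidity, and alternate the acid side.
4. Load by aspiration, or allow at least a day after CO2.
5. Set an egg minimum in advance, such as ten per female, and count blind. Report totals too, in case silencing reduces laying.

For the final dataset, run the driver-only and effector-only controls alongside the silenced females every day, since wild type alone won't exclude background effects. Aim for 20 to 30 single females or 10 to 15 group plates per genotype across at least three days, and include day as a blocking factor.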